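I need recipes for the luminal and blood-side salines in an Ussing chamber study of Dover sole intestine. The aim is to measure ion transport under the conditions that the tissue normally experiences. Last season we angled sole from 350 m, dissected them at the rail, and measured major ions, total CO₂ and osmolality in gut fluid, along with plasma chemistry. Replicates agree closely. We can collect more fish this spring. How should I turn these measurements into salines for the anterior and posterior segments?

The usual approach is to copy the field means into the recipes, but your anterior samples may be partly seawater. Towing a fish to the surface seems to drive water into the gut, even in species lacking a swim bladder. A saline based on that fluid would have too much NaCl, too little Mg²⁺ and too high an osmolality. You would then measure transport under artificial driving forces, and could mistake differences between your recipes for differences between segments. Close replicates offer no protection, since every sole came up the same way.

Establish resting targets before mixing anything.

1. Screen last season's records fish by fish. Anterior fluid around 100 mOsm/kg above plasma, rich in Na⁺ and poor in Mg²⁺, is suspect.
2. This spring, dissect a comparison group at the rail and put the majority directly into aerated seawater at bottom temperature, provided they survive ascent.
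3. Keep them quiet and sample at intervals between about nine days and seven weeks. Nobody knows the shortest adequate recovery, so look for a plateau. Leave them unfed and unhandled for at least the final four days.
4. In both groups, take blood, euthanise, note gut contents, collect segments separately and remove solids in the same way.
5. Model group, segment and their interaction, allowing for repeated samples within fish. Gauge seawater mixing from Na⁺ with (deck − recovered)/(seawater − recovered).
6. Match each luminal saline to the recovered values for its segment, and the blood-side saline to recovered plasma, since deck plasma can also be too concentrated. The two sides should have nearly equal osmolality.

Your existing intestinal total CO₂ values are probably usable, which the new groups will let you check. Describe the salines as representing rested fish at surface pressure, because conditions at depth could still differ.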